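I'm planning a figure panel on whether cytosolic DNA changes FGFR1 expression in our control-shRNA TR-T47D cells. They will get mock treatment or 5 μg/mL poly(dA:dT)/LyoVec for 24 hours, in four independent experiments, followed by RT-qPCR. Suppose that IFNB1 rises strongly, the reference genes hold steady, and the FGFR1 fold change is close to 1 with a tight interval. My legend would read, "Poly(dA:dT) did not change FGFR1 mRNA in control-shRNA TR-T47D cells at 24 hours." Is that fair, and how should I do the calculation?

Yes, that legend is fair, and the standard calculation is all you need.

The misleading case involves cells carrying an FGFR1 hairpin. In those, the same treatment brings the silenced mRNA back, partly in TR-T47D and completely in TR-MCF7, so a flat reading in controls cannot vouch for a knockdown. Your panel contains only control-shRNA cells, and your sentence is only about them. The rise does not occur in those cells, so you can take the reading at face value, whatever drives it in the knockdown lines.

Here is how to proceed.

1. Harvest the mock-treated and stimulated wells of each experiment together, and reverse-transcribe equal amounts of RNA.
2. Average the technical replicates for each sample. Subtract the mean reference-gene Ct from the FGFR1 Ct to obtain ΔCt.
3. For each experiment, subtract the mock ΔCt from the stimulated ΔCt to obtain ΔΔCt. The fold change is 2^−ΔΔCt, so a ΔΔCt of zero means no change.
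4. Calculate the mean and 95% confidence interval of your four ΔΔCt values, and then convert the mean and both limits to fold changes. Count experiments as replicates, rather than qPCR wells.
5. Plot the four individual values with that interval. Its width tells readers how large a change you can exclude, which a nonsignificant P value alone would not.
6. Show IFNB1 from the same RNA alongside, so that readers can see that the cells responded to the DNA.

You already plan to measure the transcript of interest in the stimulated cells at the time named in your claim. This panel therefore needs no extra protein time course, reagent-only group or knockout line. Add the dose and the number of experiments to the legend, and use your sentence as written.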